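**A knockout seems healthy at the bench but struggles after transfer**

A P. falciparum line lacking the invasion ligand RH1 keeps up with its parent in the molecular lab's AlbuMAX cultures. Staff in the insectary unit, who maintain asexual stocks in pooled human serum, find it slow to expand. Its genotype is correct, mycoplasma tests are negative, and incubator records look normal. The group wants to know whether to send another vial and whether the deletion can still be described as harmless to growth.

**Possible cause:** Both observations may be right. The penalty for losing a ligand can differ severalfold between supplements, so a replacement vial may change nothing.

**Action:** Compare the media in parallel at one bench.

1. Supplement a single RPMI base with either 0.5% AlbuMAX II or 10% non-immune serum of a compatible blood group. Preferably include a half-and-half arm. Keep lots, erythrocytes and handling uniform.
2. Acclimate knockout and parent separately to every medium for two cycles.
3. Seed replicate wells with synchronized rings at 1:1. Sample immediately and every 48 hours for seven or eight cycles.
4. Determine the knockout proportion p with a calibrated assay. Within its quantifiable range, fit ln[p/(1−p)] against cycle for each well. The cost is the negative of the slope.

**Interpretation:** A cycle-by-medium interaction points to the supplement, especially if the blend is intermediate. Quote each cost with its medium. Few ligands have been examined this way, so confirm with a second clone, serum pool and blood donor. Neither value establishes fitness in patients.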